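Dear colleague,

A hasty reader of RNA profiles from Pitx3-eGFP mice might decide that dopamine neurons are unexpectedly rich in other transmitters' machinery. In fact, this fluorescent reporter also marks neurons with little or no dopamine equipment, and sorting enriches them, probably because the classical cells survive poorly.

Cell signalling offers a companion case. Sensors sold on their selectivity for the protein Gs also respond when its relatives Gq/11 switch on, though whether they bind them directly is unknown. The mechanisms differ, but each time everything detected is filed under the intended target's name. This brings me to your project.

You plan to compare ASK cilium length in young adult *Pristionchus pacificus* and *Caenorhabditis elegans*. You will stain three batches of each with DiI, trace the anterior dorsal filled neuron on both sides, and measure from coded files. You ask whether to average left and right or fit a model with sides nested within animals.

Either analysis assumes that one selection rule finds the same object in both species. Your dye, like that reporter and those sensors, may admit an extra member, whose measurements would then go under ASK's name. Your case is harsher than a mixed signal, since every *P. pacificus* measurement could come from the wrong neuron, leaving nothing to rescue by subtraction.

The dorsal trio there resembles ASK, ADL, ASI, but is most likely ADF, ASK, ADL. Homologous cells have probably changed their dye uptake. You would be tracing the putative ADF, with two cilia on a bulbous base.

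Extend your stacks to include the axons. Identify ADL as the cell that bypasses the amphid commissure and branches after entering the nerve ring laterally. In *P. pacificus*, confirm it with DiO, which fills only that member of the trio. Measure the single cilium of the cell immediately ahead, and then average the two sides for each animal.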